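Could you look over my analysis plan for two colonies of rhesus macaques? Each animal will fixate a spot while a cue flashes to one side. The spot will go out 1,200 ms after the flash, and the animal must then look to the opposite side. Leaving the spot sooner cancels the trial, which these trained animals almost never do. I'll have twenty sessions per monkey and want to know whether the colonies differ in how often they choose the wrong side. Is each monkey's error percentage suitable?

The accuracy of a look away from a cue can depend heavily on how long the cue has had to register. When macaques are released from fixation before the cue appears, their earliest movements are guesses, and those launched about 100 ms after it go mostly the wrong way. Accuracy then recovers quickly. In that design, an animal can score badly just by leaving early. Since labs' results differ, people using it need to plot their own accuracy against time since the cue.

Your monkeys wait 1,200 ms after the flash. Every scored movement therefore begins long after that brief period of guessing and capture. Cancelled trials are also too rare to distort the sample appreciably. A colony that reacts slightly sooner to the spot going out gains no extra early errors by doing so.

Use the percentage you proposed. For each monkey, divide wrong-side choices by all completed left or right choices. Then compare the colonies with the animal as the unit of analysis, and report the difference with its confidence interval.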